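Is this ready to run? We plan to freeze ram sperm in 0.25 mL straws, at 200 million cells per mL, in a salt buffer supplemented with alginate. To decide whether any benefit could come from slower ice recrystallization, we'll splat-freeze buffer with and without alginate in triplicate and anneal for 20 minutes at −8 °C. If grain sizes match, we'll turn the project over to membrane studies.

Your stopping rule lets a simplified sample speak for a more complicated one. That works only if the omitted material has no influence on the substance under test. Any activity that needs both will vanish from the assay while persisting in real use.

The straws contain sperm and the splats don't, so you might abandon a mechanism that is operating in the straws. There is reason to check: hyaluronate can appear inactive in saline and yet restrain ice growth when sheep red cells are present. Repulsion between negatively charged cells and polymer is one proposed explanation. Alginate is also negatively charged, but whether it behaves this way with sperm is only a suspicion.

Since a cell-free negative can miss inhibition that occurs with cells, add two groups before starting: washed sperm in buffer, and washed sperm with your working alginate concentration. Match both at 200 million per mL, ideally with a lower and a higher density too, and keep the original pair. Sperm alone will show whether cells simply obstruct the ice. Divide each alginate group's grain size by that of its matching control. A ratio with sperm clearly below both one and the cell-free ratio would indicate a joint effect. If both ratios stay near one, you have much better grounds for moving on to membranes.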